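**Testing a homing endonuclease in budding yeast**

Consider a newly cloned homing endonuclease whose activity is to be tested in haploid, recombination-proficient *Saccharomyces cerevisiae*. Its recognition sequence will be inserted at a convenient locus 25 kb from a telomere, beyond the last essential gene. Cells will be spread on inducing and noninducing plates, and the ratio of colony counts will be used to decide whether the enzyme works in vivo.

This ratio requires breaks to kill. Near the dispensable end beside gal1 in *S. pombe*, nearly all cut cells survive, probably through recombination between repeats. Budding yeast loci need their own check.

Induce a known active enzyme with its target at this position. Measure early cutting by qPCR across the site, normalized to an uncut locus, and count colonies with and without inducer, including no-enzyme and no-site controls. If little cutting appears, check induction and repeat. If most sites are cut but plating holds, move to an internal site and retest. Use survival once counts drop sharply only with both enzyme and site.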